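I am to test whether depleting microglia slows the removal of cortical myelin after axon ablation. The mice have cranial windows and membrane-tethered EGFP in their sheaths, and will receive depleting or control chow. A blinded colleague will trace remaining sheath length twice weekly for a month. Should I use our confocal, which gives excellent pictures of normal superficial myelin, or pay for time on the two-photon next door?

Those excellent pictures are of intact structures, and my measurements will be of deteriorating ones. Anything that loses signal as it deteriorates can slip below detection well before it disappears. Immunologists meet this after vaccinating against a self antigen: probes that bind T cell receptors can miss impaired cells in tumours, probably because their receptors are too few or bind too weakly. A second assay shows that the cells are there.

My overlooked population would be thinned stretches of sheath, which I would record as cleared. Nor can I trust the error to cancel between diets. If depletion changed how much sheaths dim, I could report a difference in removal where there was only a difference in visibility.

Sheaths that outlive their axons can become bright pieces connected by faint membrane, visible by two-photon but liable to look broken by confocal. The evidence is qualitative, but subtracting confocal gaps probably exaggerates loss. I will pay for two-photon from baseline onward, using 920 nm and a 20×, 1.0 NA water objective. I will choose settings on pilot sheaths already lacking axons. My colleague should inspect each gap in single slices with contrast raised, and keep every faint connection in the measured length.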